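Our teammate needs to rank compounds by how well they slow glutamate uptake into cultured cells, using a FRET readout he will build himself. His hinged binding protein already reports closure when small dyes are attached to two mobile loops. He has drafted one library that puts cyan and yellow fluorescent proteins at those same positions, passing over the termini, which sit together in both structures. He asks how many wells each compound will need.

Those loops have only been shown to accept small dyes. Two whole fluorescent proteins may prevent folding or closure, leaving no signal to replicate. Adjacent termini can give more hits, probably because rotating the fluorophores changes FRET without separating them.

He should spend his library on terminal fusions, crossing every native and circularly permuted donor and acceptor, and keep those whose emission peaks reproducibly shift oppositely with glutamate. This preference rests on little comparative evidence, so loops remain the fallback. The calibrated sensor's response and noise will then set the well count.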